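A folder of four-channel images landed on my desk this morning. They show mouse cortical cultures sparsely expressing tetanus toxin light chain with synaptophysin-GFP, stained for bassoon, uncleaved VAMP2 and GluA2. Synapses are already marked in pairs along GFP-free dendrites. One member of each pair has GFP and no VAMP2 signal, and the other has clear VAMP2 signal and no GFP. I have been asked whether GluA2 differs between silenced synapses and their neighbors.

Pairs like these arise when an infected axon and other axons contact the same dendrite, placing silenced and potentially active inputs side by side. Trouble comes when the active member is chosen only for lacking GFP. Very little toxin is needed to cleave VAMP2, so an unlabeled terminal can be silent too, pulling the difference toward zero. If that were the selection rule, I would want labeled controls from reporter-only sister cultures.

These controls, though, each have clear staining for uncleaved VAMP2. A terminal that had lost its VAMP2 to unseen toxin could not have been marked as one. I can use the pairs as they stand, with the benefit that both members share a cell and its network.

I will measure background-subtracted GluA2 with identical settings at every marked synapse, subtract each neighbor's value from its silenced partner's, and average the differences by coverslip. Then I will estimate the overall difference and its confidence interval, allowing for culture preparation. No correction or extra culture is needed.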